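Dear student,

An expectation built on one kind of subject quietly assigns that kind's traits to the next.

Software for counting a protein's membrane-crossing helices is rated on a broad mixture of proteins. Within a single family, some programs fall far below their rating. Nobody knows exactly why, although one weakness can recur across many similar sequences.

Similarly, adult rats teach us the depth at which slow brain waves change sign. In two-week-old animals it lies much deeper, because the middle layers' currents haven't matured. In both fields, the baseline needs testing on the new subjects. That brings me to your proposal.

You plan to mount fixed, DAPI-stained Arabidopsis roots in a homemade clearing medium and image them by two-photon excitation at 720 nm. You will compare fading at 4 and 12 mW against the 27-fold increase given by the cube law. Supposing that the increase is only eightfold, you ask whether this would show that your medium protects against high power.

Your only control is a prediction from other dyes, much as the adult was the only reference for the pup. If DAPI is naturally less steep, you will credit your medium with the difference.

There is reason to suspect this. Fixed DAPI in antifade near 590 nm has a bleaching exponent above 1 but no higher than 2, so tripling power gives just 3–9 times faster fading. That finding is thinly supported and unexplained, and may not hold at your wavelength. Please mount matched roots in your medium and the standard one. Measure signal and initial fading on fresh fields at 4, 8 and 12 mW, and claim protection only if yours gives less fading per detected photon.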